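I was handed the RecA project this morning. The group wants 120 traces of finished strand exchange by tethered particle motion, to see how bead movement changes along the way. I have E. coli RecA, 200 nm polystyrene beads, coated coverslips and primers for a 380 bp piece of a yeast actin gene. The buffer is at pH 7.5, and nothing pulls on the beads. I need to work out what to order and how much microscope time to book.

I should build a target with 40 unpaired nucleotides at each end. Anchoring the ordinary amplicon would be quicker, but at this pH I would see almost no exchange. Exposed ends probably give the filament an easier start, and should turn roughly one encounter in seven into a stable tether.

That means three strands. I need a 380-nucleotide invader, its full complement with a 5′ surface anchor, and a 300-nucleotide outgoing strand centered on that complement. I'll order nested primers for the short one and run three PCRs, each with a 5′ phosphate on the primer for the strand I don't want. Lambda exonuclease will remove that strand. Then I gel-purify all three, anneal the anchored and outgoing strands, and gel-purify the hybrid. I can't skip that last gel, since uncovered anchors could grab beads by simple pairing.

The bead belongs on the invader's 5′ end. I'll assemble filaments beforehand in 2 µM RecA and 2 mM ATP with regeneration, at pH 7.5.

What counts as success? Any visit over 200 ms is an encounter, and efficiency is the share that survives washing. Only about two-thirds of survivors should move like a full-duplex standard, and only those are products. If I guess 40 encounters per 15-minute field, I need 120 / (40 × 0.15 × 0.65), or about 31 fields. I'll book eight hours of recording plus setup, then revise after a pilot, because these yields aren't widely confirmed.

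My controls will omit RecA, substitute ADP or use unrelated DNA, and each should stay at a few percent. I'll also put beads on the outgoing strand in a separate run and check that release exceeds controls.

If the group later asks about initiation inside intact duplex, tails could mislead me by allowing annealing. I'd then use blunt targets at pH 6.5 and collect triple the encounters.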